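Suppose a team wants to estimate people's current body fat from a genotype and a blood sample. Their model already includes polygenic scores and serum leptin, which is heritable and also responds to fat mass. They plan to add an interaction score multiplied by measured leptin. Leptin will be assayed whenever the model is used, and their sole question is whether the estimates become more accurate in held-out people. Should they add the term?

You may remember that such a product can contain the outcome, if body fat modifies genetic effects on leptin. Anyone claiming that leptin is the modifier should therefore multiply by leptin's additive polygenic score and test both directions.

But this team only wants an accurate estimate. Whatever leptin reveals about body fat is useful information, available every time the model runs. So they should train the scores and models without touching the test set, compare held-out error with and without the term, and keep the product with measured leptin if error falls.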